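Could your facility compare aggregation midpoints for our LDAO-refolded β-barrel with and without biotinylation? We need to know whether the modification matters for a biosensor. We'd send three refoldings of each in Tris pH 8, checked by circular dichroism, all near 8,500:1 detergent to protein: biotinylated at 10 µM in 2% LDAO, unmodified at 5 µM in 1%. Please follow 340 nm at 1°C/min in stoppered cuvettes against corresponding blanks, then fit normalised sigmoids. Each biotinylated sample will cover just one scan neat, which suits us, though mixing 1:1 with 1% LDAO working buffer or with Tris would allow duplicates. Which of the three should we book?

Run neat, the two sets share a detergent-to-protein ratio, but the biotinylated samples contain twice as much protein and twice as much LDAO. The signal at 340 nm reports scattering from aggregates, whose formation is usually irreversible and dependent on concentration. During a fixed heating ramp, faster aggregation appears as a lower midpoint, while extra detergent may delay it. There is no reason to expect these effects to cancel exactly. Blanks remove background and normalisation removes amplitude, but neither corrects a shift along the temperature axis, so a difference could not be assigned to biotin.

Mixing 1:1 with working buffer gives 5 µM protein in 1.5% LDAO. That matches the protein concentration but raises the ratio to roughly 13,000:1, so protection by extra detergent could look like stabilisation by biotin. Mixing 1:1 with Tris gives 5 µM protein in 1% LDAO at the original ratio, matching the unmodified samples on all three counts.

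The usual worry about adding detergent-free buffer to a membrane protein is losing the micelles that keep it soluble. Here, 1% LDAO is about 44 mM, against a critical micelle concentration of around 1 to 2 mM, so micelles remain plentiful, and your unmodified protein is already folded under those conditions. The two sets will still have been refolded at different concentrations, but they were refolded at the same ratio, circular dichroism guards against gross folding differences, and the detergent re-equilibrates quickly on dilution. That history does not justify making new preparations.

Book the 1:1 dilution with the same Tris pH 8 buffer, reading both sets against 1% LDAO blanks. Average the duplicate midpoints within each refolding, so that the comparison rests on three independent preparations of each protein.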